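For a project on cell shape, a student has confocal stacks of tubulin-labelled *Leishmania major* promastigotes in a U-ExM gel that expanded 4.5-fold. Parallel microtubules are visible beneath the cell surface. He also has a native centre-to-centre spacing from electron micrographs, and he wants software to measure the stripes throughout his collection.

**Can he set the detector to the native spacing times 4.5?**

That could miss the signal, because individual structures need not follow the gel. *Trypanosoma brucei* corset microtubules end up about 300 nm apart, apparently sixfold expanded, while gel, cell length and round axonemes suggest about 4.7-fold.

**How should he find the right setting?**

He should pick about ten flat patches near the coverslip, average only the corset planes and compute two-dimensional Fourier transforms. The essential step is to search widely across the stripes, starting at 0.8–2 times the predicted period (period = 1/frequency). Inverse-transforming the dominant band should recreate the stripes, and omitting it should largely erase them. He can then centre a window on the measured mean and cover the spread between patches.

**Could he borrow the trypanosome's sixfold factor instead?**

No, each species, structure and protocol needs its own measurement. Expanded *L. major* periods of roughly 310–470 nm are only a guide. He should report his measured period divided by native spacing alongside the gel's 4.5.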